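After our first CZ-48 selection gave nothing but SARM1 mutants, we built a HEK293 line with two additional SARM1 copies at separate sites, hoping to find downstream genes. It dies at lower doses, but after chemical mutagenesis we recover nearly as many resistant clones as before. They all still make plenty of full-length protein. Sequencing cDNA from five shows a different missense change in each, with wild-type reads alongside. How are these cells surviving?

Most likely they're making dominant negative SARM1. It works as an octamer whose TIR domains must assemble to cleave NAD, so one defective allele can poison complexes containing wild-type subunits. Such alleles needn't be rare, since even ordinary assembly defects may trap normal subunits. Extra copies can therefore increase sensitivity without making resistance rarer, which fits your clone numbers, full-length protein and mixed reads.

1. Map the five changes and sequence each copy separately from genomic DNA. TIR domain or interface changes would fit particularly well. Estimate each copy's share of expression during treatment, since mutating the strongest may protect most.
2. Express each mutant in the unmutagenized line, from modest levels to an excess over total SARM1, alongside wild type and empty vector. Transferred CZ-48 resistance is the quickest decisive test. Removing the mutant copy from a survivor should restore killing.
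3. Measure NAD and cADPR after treatment. Preserved NAD with little cADPR rise puts the block at or above SARM1, while survival despite NAD collapse suggests something downstream.
4. If resistance doesn't transfer, compare wild-type expression with the starting line in case other copies were silenced. Then consider impaired compound uptake, testable with an independent activator such as Vacor.

For the next screen, adding more copies may not help. I'd use pooled CRISPR knockout or CRISPRi with SARM1 guides omitted, which largely avoids missense escape. If you keep chemical mutagenesis, sequence every SARM1 copy first, even in partly resistant clones, and pursue only clean ones, expecting few. There may also be no single downstream gene to find, since NAD depletion itself can kill, so a lower dose may better reveal partial modifiers.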